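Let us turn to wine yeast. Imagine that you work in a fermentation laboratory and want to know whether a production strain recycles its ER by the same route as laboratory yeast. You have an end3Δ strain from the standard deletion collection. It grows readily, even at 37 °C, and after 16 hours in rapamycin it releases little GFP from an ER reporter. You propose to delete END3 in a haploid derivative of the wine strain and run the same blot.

Growth at 37 °C is what should catch your eye, because cells without End3 are normally temperature sensitive. Whenever a sick stock is passaged, fitter variants gain ground, so this one probably carries a suppressor that repairs growth and leaves ER-phagy defective. Your new deletion will not inherit it. Expect extensive death overnight, which is also what happens with other severe actin-patch defects. You might blame the wine background, but a remake in the collection's own parent dies too.

So what do you do? First, spot the collection strain, both parents and fresh deletions at a permissive and a high temperature. If only the fresh deletions fail in the heat, believe them.

Second, count dead cells early and late in rapamycin. Suppression here is inferred, the evidence for death is qualitative, and your wine strain may differ. If it survives, carry on overnight. If it dies, growing more will not help, since death itself distorts reporter delivery and cleavage.

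Third, let the cells grow with the function intact and remove it at the last moment. Express TIR1, put auxin degrons on End3 and Pan1, and start with 250 µM auxin. Alternatively, inhibit Arp2/3 with 250 µM CK-666. Wait 90 minutes, confirm that the proteins or patch function are gone, and add 200 ng/mL rapamycin.

Fourth, look early, because acute inhibition can still kill by morning. At zero and three hours, ask what percentage of Atg11 dots also contain Atg40. Laboratory controls rise about threefold, and defective cells rise less. Establish your own baseline with vehicle and with auxin-treated cells lacking degrons.

Finally, remember that colocalization does not demonstrate degradation. For that, take a milder mutant such as myo5Δ to 16 hours, divide free GFP by free plus fused GFP, and normalize to wild type. Then check GFP-Atg8 cleavage before calling the defect selective.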